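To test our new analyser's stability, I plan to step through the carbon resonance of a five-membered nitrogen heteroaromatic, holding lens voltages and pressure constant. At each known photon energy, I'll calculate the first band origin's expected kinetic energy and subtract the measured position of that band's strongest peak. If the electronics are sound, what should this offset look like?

Your test treats a feature of the sample as fixed while changing how the sample is excited. But a band's tallest peak depends on vibrational populations, and movement of the nuclei during a resonance rearranges those.

The origin may dominate off resonance and give way to excited levels on it. Those yield slower electrons, so your offset can rise by tenths of an eV, probably following the absorption profile. You could end up blaming a perfectly good analyser.

Track the band whose outline survives the resonance best, even if it is less sharp. Find it by comparing each isolated one-hole band with a calibrated direct spectrum, at matched resolution, at every step. Calculate the expected kinetic energy from its peak's direct binding energy, and subtract that same peak's measured position. With a stable band and sound electronics, this offset should be flat.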